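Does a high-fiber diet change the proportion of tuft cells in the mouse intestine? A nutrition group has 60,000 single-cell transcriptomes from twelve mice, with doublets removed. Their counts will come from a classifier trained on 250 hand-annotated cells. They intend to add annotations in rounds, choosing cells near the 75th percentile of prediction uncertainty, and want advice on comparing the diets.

**What needs fixing before the diets are compared?**

The choice of training cells does, because every count depends on it. On filtered data, that band tends to train worse classifiers than random sampling.

**Why might tuft cells suffer?**

Rare types may sit in the uncertain tail that the band always skips. This explanation is untested, so track which types get selected.

**What should the group do?**

They should calculate H = −Σ p log₂ p from each unlabeled cell's class probabilities, annotate the ten highest, retrain, and repeat, rejecting artifacts individually.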